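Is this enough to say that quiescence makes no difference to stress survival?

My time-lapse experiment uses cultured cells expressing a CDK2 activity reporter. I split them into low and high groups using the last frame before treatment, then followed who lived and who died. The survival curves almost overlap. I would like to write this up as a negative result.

Not yet. You have shown that the starting state is a poor predictor. Treatment can push a large part of your high group into quiescence, and if that rescues them, the curves will converge even when protection is strong.

Use the frames after treatment to divide the high group in two. Converters lose CDK2 activity without dividing or produce daughters that stay low. Persistent lineages remain active until they die or the movie ends. Set the cutoffs from untreated traces, and don't count a dip right before death. Now plot these two and the initially low group separately, stating how common each is at each dose.

Protection predicts that the persistent lineages do worst. Some of that can be an artifact, because early casualties had no time to convert. Check by grouping the survivors at a set time after most conversions and comparing their fates from then on.

For supporting evidence, see whether deleting p21, which removes spontaneous quiescence, costs more survival under stress than under vehicle. If hardly any cells turn out to convert, your original analysis stands.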